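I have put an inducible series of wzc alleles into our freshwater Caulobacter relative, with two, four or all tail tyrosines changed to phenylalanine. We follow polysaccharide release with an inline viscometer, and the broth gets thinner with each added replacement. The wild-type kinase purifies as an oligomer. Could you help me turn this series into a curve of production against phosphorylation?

That curve could slope the wrong way. Tail hydroxyls can link neighboring subunits, and both phosphate and phenylalanine can break those links, so additional replacements may imitate additional phosphorylation.

Establish the direction with intact tails first. Run the parent, a Walker A lysine-to-alanine kinase mutant, a phosphatase deletion and the double mutant, checking polymer mass, kinase abundance and phosphotyrosine. More polymer without kinase activity and less without phosphatase indicates inhibition, while the reverse indicates stimulation. The double should match the inactive kinase. Count your substitutions as unphosphorylated only if they match it too.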